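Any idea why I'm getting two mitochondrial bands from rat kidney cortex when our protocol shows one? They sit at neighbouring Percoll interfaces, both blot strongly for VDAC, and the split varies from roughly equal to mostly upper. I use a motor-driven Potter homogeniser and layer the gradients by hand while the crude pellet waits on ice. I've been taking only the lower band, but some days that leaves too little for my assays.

Most likely both bands are mitochondria, with the step gradient dividing a broad range of densities between two interfaces. Kidney cortex has naturally varied mitochondria, but a split that changes daily points to handling. The upper band often holds mitochondria that are still attached to lighter membranes or are swollen and damaged, and VDAC won't distinguish those from clean, intact ones.

I'd standardise homogenisation first, using the same pestle, speed, stroke count and tissue to buffer ratio. About five strokes at 500 rpm in ten volumes of cold buffer with 1 mM EGTA is a reasonable start. Pour the gradients beforehand from one isotonic Percoll stock, which removes the variable wait and limits density errors. Running one crude sample on two independently prepared gradients will show whether pouring contributes.

Next prep, wash the bands separately and compare their respiratory control on succinate plus rotenone, their response to added cytochrome c, and their calnexin and brush border alkaline phosphatase content. Poor coupling or strong cytochrome c stimulation in the upper band calls for gentler, faster handling. Good coupling with more contaminants points to attached or comigrating membranes.

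If both bands are good enough for your assays, pool them every time, or omit the middle step to collect them together. Taking only the lower one may be selecting a different population each day.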